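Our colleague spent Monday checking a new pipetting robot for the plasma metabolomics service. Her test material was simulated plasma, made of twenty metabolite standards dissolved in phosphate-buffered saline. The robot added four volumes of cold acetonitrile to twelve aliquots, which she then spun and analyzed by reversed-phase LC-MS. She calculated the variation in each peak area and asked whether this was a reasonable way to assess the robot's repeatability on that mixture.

Her approach is sound. Real serum or plasma benefits from being brought to 1% formic acid before acetonitrile is added, apparently because metabolites attached to carrier proteins otherwise end up in the pellet. Her mixture contains only standards and buffered saline, so there is no protein binding to disrupt and no reason to add that step. She should report each coefficient of variation as 100 × standard deviation / mean, alongside repeat injections of one vial to show the instrument's contribution. The preparation needs no repeating.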